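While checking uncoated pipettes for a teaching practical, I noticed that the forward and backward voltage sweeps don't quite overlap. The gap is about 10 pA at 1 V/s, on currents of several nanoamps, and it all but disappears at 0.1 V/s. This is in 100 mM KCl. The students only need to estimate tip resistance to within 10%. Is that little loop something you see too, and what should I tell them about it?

Yes, that little loop is normal, and nothing is wrong with your pipettes. It is the charging current of the glass wall, holder and leads. Capacitive current equals capacitance times sweep rate, and it changes sign when the sweep reverses. A 10 pA gap is therefore 5 pA in each direction, which at 1 V/s corresponds to about 5 pF, an ordinary value. At 0.1 V/s the gap should be about 1 pA and easily lost in the noise, just as you found.

Even at the faster rate, it is well under 1% of your current, so it won't trouble a 10% estimate. I would have the students do the following:

1. Immerse the tip a few millimetres and zero the current at 0 V.
2. Sweep between −100 and +100 mV and back at 0.1 V/s. The narrow range avoids most of the curvature that bare glass tips can show at higher voltages.
3. Fit one straight line to current against voltage, including both directions so that the charging current cancels.
4. Take the reciprocal of the slope as the resistance. For example, 10 nA/V gives 100 MΩ.

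You could tell them: "The pipette behaves as a resistor with a small capacitor in parallel. Current through the opening depends on the voltage, while the current charging the glass depends on how fast the voltage changes. Slowing the sweep shrinks the loop but leaves the slope alone."

Anyone who finishes early can measure the gap at 0.5, 1 and 2 V/s and plot half the gap against sweep rate. The slope gives the capacitance.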